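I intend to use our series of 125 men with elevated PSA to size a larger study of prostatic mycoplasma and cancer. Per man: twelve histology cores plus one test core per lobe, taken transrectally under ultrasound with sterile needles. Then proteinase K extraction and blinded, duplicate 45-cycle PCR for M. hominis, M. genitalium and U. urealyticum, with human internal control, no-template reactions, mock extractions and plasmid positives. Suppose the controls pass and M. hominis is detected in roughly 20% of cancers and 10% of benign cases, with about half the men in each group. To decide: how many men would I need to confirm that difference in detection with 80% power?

Let's first ask what the needle picks up. It crosses the rectal wall, so some M. hominis could be rectal, and our laboratory blanks wouldn't reveal that. But both groups undergo the same procedure, so creating this gap would require substantially more rectal carryover in men with cancer, which we have no particular reason to expect. Any shared background is already included in our 20% and 10%. It limits claims about prostate infection, but leaves a calculation about detection intact.

Next, our pilot amounts to roughly twelve positives against six, so the true gap is uncertain. That matters if we want to cover smaller effects, since 20% against 15% would need roughly 900 men per group. Here, though, we're sizing for the stated difference.

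With two-sided alpha of 0.05, 80% power and an average rate of 0.15, we take 7.84 × 2 × 0.15 × 0.85 and divide by 0.10 squared, which gives about 200 per group.

So we need about 400 evaluable men, half with cancer and half benign, to test 20% against 10%. If we plan a continuity-corrected or Fisher's exact test, we should allow about 440, plus any expected sample losses.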